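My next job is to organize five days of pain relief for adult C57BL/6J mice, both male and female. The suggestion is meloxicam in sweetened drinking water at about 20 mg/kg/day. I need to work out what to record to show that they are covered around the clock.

Normally I'd weigh bottles, but full intake still leaves plasma meloxicam under the estimated therapeutic range by evening. I can't tell whether that means pain. I do know that five days inflames the gut and makes some mice, especially females, gravely ill.

One 5 mg/kg injection maintains levels for up to six hours, and I can't assume repeating it is safe. Carprofen in water is steadier, though its relief needs testing. I'll pilot that, checking daily weights, dawn and dusk plasma after day one, pain signs and gut tissue.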